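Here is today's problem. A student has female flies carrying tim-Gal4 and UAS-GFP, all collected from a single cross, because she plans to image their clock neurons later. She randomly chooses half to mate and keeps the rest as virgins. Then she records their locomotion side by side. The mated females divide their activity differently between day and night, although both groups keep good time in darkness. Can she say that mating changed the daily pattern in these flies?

She can, provided the ordinary comparison holds up. Some of you saw tim-Gal4 and wanted more crosses, so let us recall when you would need them. Driving even an unrelated protein in those cells can alter the day/night balance without disturbing period or rhythm strength. If you compare expressing flies with their parental controls, you cannot separate what the protein does from the burden of making it. To credit your protein, you must show that it differs from unrelated ones under the same driver.

Now ask what separates her two groups. They are sisters with the same driver, making the same GFP. Expression is common to both, and she is making no claim about the protein. The thing she varied was mating, so virgins are exactly the control she needs.

She takes each female's mean day activity, subtracts the night mean, and divides by their sum. She then compares mated with virgin females within each lighting condition, checks whether day, night or both changed, and reports the effect of mating in this genotype.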